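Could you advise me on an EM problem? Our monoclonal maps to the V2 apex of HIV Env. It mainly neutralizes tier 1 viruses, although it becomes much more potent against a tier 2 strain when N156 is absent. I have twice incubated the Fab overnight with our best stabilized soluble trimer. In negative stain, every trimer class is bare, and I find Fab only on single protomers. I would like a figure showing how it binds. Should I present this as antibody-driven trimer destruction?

Hold that claim, because bound protomers do not prove destruction. The gain without N156 suggests your epitope is exposed when the trimer opens but stays assembled, in the occluded-open state.

Remove that apex-stabilizing glycan with N156Q, keeping N160 and your stabilizing changes. Intact complexes may then become readily visible. Some N156 mutants bind PGT145 poorly and form more non-native particles, so test binding before using that column. If it is weak and 2G12 binds, use 2G12 instead. After size exclusion, verify intact trimers by EM, then repeat your incubation alongside the parent. Few antibodies support this approach, so be prepared to try another Env background.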